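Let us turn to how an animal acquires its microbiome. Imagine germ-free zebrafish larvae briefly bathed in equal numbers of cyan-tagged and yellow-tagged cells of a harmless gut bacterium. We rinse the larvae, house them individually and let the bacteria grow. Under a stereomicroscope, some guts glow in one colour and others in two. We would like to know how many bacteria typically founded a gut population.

Equal exposure need not mean equal settlement. If one tag establishes poorly, mixed guts become uncommon even with several founders, so converting the mixed fraction on a fifty-fifty assumption exaggerates the bottleneck, potentially twofold or more.

Instead, sort the fish into cyan-only (C), yellow-only (Y) and mixed (M). Cyan founders average ln(1 + M/Y), and yellow founders average ln(1 + M/C). Add these for the overall mean, and divide each by that total for its share. This holds provided settlers are independent and Poisson-distributed, and it counts only lineages that become visible.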